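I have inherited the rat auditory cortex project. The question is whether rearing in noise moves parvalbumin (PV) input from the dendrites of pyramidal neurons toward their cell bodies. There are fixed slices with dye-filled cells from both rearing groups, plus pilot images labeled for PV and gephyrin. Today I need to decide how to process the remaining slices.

I shouldn't make gephyrin compulsory. In mouse cortex it misses up to a third of somatic PV synapses but around a tenth on dendrites, understating the somatic share. That evidence is thin, and rats need their own check. I'll count synapsin-positive PV boutons facing GABA-A receptor α1 on the filled cell. Using synapses identified by electron microscopy, I'll measure detection separately for soma and dendrites in both groups. Then I'll subtract chance matches, estimated by shifting the α1 channel, and divide each count by its own detection rate.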